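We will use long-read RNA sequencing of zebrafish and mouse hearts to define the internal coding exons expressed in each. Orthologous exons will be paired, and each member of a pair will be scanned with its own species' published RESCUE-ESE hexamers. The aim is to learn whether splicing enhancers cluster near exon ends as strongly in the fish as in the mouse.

The primary analysis will include a common motif set, because the zebrafish list favours amino acids that are avoided near zebrafish boundaries, although those boundary trends closely resemble mammalian ones. Pairing exons does not remove this mismatch, and a fish deficit might reflect the list alone.

Before scanning, we will count A and C in shared and species-specific hexamers, to locate the C-rich, A-poor subset. At each exon end, we will calculate Spearman's correlation between each amino acid's proportional usage and distance over codons 2 to 34, splitting leucine, arginine and serine into twofold and fourfold blocks. Each group's codon count across all frames of the list will be scored as (observed − expected) / standard deviation, against random sets drawn at genomic codon frequencies. A clearly negative rank correlation between scores and trends indicates agreement.

Both species will be scanned with their own lists and with the human list, a first choice whose performance in zebrafish is not established. We will compare matches per hexamer window in flanks and cores, report both scans, and call any difference that changes between them unresolved.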